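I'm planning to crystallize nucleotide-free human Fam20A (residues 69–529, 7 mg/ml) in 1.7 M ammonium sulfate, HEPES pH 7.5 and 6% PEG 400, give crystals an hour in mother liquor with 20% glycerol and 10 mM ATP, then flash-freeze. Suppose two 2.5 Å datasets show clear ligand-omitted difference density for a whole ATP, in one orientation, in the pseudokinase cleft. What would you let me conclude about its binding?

The ATP goes in after the lattice has formed, so I'd first ask whether packing could hold the cleft in a shape that forces an unnatural pose. But what does a restrictive lattice usually give you? An empty site, weak or fragmentary density, or cracked crystals. To mislead you here, it would have to block the normal pose while offering a different site good enough to order the adenine, ribose and all three phosphates. And those phosphates are competing with 1.7 M sulfate, 170 times the ATP concentration, which makes casual electrostatic sticking a poor explanation. A site built by a crystal neighbour could do it, but yours is in the protein's own cleft, and such contacts would be obvious in the model.

So the soak wouldn't hold me back. Clear omit density at 2.5 Å can distinguish the base from the triphosphate, and you have it twice. I'd let you conclude that Fam20A binds ATP in its pseudokinase cleft in that orientation, and describe the contacting residues and likely hydrogen bonds.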